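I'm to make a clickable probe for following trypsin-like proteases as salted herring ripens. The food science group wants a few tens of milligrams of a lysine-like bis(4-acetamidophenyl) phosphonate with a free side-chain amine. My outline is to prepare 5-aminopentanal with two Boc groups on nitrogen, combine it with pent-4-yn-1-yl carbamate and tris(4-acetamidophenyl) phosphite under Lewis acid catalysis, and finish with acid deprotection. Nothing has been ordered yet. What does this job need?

The aldehyde is the choice that matters most, and I need to change it. The three-component step is a Birum-Oleksyszyn condensation, in which doubly Boc-protected 5-aminopentanal gives 5% or less, for reasons nobody has pinned down. I would spend several steps making an aldehyde only to lose nearly all of it. If I carry the side-chain nitrogen as an azide, I can expect about 60–70% from the condensation with this carbamate and phosphite.

Small organic azides can explode, so I'll keep the batches small, work behind a shield and never distil the alcohol or the aldehyde.

First, I'll heat 5-bromopentan-1-ol with sodium azide in water at 80 °C for 18 hours. I'll extract the azido alcohol into ether and wash out the inorganic azide. That wash has to come before the material meets any dichloromethane, acid or copper, since these can form dangerous products with leftover azide salt.

Second, I'll oxidise the alcohol with Dess-Martin periodinane in dichloromethane for 4 hours, starting at 0 °C and letting it warm to room temperature. That gives me 5-azidopentanal.

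Third, I'll stir the aldehyde with the carbamate and phosphite for 16 hours at room temperature. For the bis(4-acetamidophenyl) ester, I want boron trifluoride etherate in acetonitrile. Catalytic copper(II) triflate in dichloromethane is what I'd use if the group asked for the diphenyl version.

Fourth, I'll release the amine with polymer-supported triphenylphosphine in THF, allowing 72 hours at room temperature. I must provide water to hydrolyse the iminophosphorane, and then I can filter off the resin. I'll reduce a small portion first and confirm that the alkyne and both aryl esters survive before committing the rest.

Phthalimide could also mask the amine, but removing it with hydrazine risks hydrolysing the phosphonate. I'll order the bromo alcohol, sodium azide, periodinane and phosphine resin, and build the probe from 5-azidopentanal.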